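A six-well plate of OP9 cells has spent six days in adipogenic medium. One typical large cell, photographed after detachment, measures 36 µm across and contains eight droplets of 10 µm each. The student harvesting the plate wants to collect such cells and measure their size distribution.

Density averages lipid and remaining contents: 0.91f + 1.06(1 − f) g/mL, where f is lipid volume fraction. Floating requires f above roughly 0.4. Here f = 8 × 10³/36³ ≈ 0.17, so skimming misses this cell.

Expect day-six OP9 pellets to contain every stage, about 7–40 µm, many above 35 µm. Human marrow stromal, C3H10T1/2 and mouse ear mesenchymal adipocytes can float. Why cultures differ remains unknown, and this density explanation is untested, so inspect both fractions before discarding either. Harvest and wash any floating layer. Size-sort gently for pelleted adipocytes or defined sizes.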